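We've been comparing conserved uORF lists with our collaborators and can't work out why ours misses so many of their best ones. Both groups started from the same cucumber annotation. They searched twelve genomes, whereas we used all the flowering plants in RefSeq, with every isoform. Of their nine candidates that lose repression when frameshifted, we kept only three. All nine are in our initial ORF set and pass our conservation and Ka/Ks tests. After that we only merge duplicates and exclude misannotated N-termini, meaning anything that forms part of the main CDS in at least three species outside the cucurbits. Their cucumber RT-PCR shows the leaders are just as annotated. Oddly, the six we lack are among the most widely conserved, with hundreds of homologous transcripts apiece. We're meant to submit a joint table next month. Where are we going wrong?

My best bet is the misannotated N-terminus filter. A fixed cutoff of three species gets easier to reach with every genome and isoform you add. Genes with real regulatory uORFs also make fused splice variants, which can account for about a quarter of homologous transcripts, even across distant lineages. Your rule therefore penalises the most widely conserved candidates, which a twelve-genome search would do less often.

Trace the six through the last two steps. If they disappear at merging, check whether they survive under another isoform's ID, and match the lists by genomic coordinates. If they disappear at the exclusion, count the fused and separate transcripts. A minority of fusions against a clear majority of separate uORFs would confirm the problem.

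I'd replace the count with a proportion, fused / (fused + separate), using at least ten RefSeq transcripts that match both ORFs. Start by setting aside ratios of 0.3 or more, and check that known regulators such as the S-adenosylmethionine decarboxylase uORF survive. Check that known N-terminal extensions still fail, so you aren't just tuning to the nine positives. Both kinds can score just below 0.3, so inspect survivors with widespread fusions, giving RNA-supported models the most weight, and list untested ones as unresolved and worth a reporter assay.

Then rerun the whole set, since you have probably lost untested candidates too. The six belong in the joint table on the experimental evidence, and a column for the fused fraction would keep real exceptions visible.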